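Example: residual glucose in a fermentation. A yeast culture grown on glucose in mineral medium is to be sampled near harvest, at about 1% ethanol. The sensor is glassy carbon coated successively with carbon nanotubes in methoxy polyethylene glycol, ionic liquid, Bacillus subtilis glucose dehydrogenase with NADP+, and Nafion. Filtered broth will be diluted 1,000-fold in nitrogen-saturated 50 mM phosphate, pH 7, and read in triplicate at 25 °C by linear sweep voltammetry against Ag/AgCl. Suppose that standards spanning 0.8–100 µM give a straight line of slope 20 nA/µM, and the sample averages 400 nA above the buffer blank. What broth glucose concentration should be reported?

Dividing 400 nA by 20 nA/µM gives me 20 µM in the cell, comfortably within the standards. If that proved wrong despite a good calibration and blank, I would suspect something in the broth, since neither control contains any.

Ethanol is the abundant candidate, at roughly 0.2 mM after dilution, about ten times the apparent glucose. It would need around 1% of glucose's molar response to cause a 10% error. But glucose dehydrogenase does not oxidise ethanol, and carbon electrodes barely do so at neutral pH and the potentials used for NADPH. The enzyme can accept some other sugars weakly, but a glucose-fed mineral culture should contain little of them. Glycerol and acetate are not meaningful substrates.

I also wonder about directly oxidisable metabolites. They would need to approach millimolar levels in the broth to matter, which is unlikely in mineral medium, and Nafion hinders the anionic ones. The thousandfold dilution also makes fouling and differences in pH or salt negligible.

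I find no likely hidden error, so I would multiply 20 µM by 1,000 and report 20 mM glucose, or about 3.6 g/L, in the broth.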